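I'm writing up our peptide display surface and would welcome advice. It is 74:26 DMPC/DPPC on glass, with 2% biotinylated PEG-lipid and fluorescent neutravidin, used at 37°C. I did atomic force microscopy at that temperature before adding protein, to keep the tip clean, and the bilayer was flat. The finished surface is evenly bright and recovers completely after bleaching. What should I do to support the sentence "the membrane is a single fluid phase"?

Your priority is to repeat the imaging with neutravidin present. This close to melting, its binding can apparently produce gel islands that your protein-free scan would miss. Light cannot resolve them, and the surrounding fluid still allows complete recovery.

Scan 3 µm fields at 37°C, inject your normal protein dose, and rescan after an hour. If islands appear, distinguish them from protein clusters by examining coated pure DMPC and by warming and recooling.

Then bleach coated bilayers spanning about 60–100% DMPC, keeping glass, anchor content, loading and temperature constant. Calculate the mobile fraction as (final − postbleach)/(prebleach − postbleach). Use D = 0.224w²/t for a short, uniform circular bleach, where w is the radius and t the half-time. Plot both against composition. Full recovery with D consistently below the DMPC-rich plateau suggests obstacles, and a drop in both suggests fragmenting fluid.

The gel assignment is an inference, so rely on your own boundaries and move well inside the plateau if you need one phase. Meanwhile, write "ligands are mobile in a connected fluid that may contain gel nanodomains."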